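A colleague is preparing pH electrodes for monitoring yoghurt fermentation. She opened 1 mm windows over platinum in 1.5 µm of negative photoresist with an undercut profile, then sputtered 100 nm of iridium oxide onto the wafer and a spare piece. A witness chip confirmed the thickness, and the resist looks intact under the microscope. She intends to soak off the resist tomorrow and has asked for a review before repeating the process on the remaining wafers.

Her resist is a sensible choice, and she should go ahead.

A margin of ten or fifteen times the film thickness can mislead when a coating is cast from a dilute liquid. Spin-cast Nafion is an example. At 0.3% solids by volume, a 100 nm film corresponds to over 30 µm of dispersion, which can keep shallow resist submerged while a continuous sheet forms. For that job, 15–20 µm resist is the suggested starting point, although the support is limited process experience.

This oxide was sputtered. It accumulated as a solid, with no liquid layer to flood the pattern, so 100 nm is the right thickness to compare with the resist. A fifteenfold margin with an undercut is ample for ordinary liftoff.

She can finish in the usual way, taking the spare piece through first.

1. Immerse it in the remover recommended for the resist, at the supplier's stated temperature.
2. Soak until the unwanted oxide loosens, and note the time. Agitate gently, using brief sonication only if needed and if the pads tolerate it.
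3. Transfer it to fresh remover while still wet, so that loose flakes do not dry onto the surface.
4. Rinse as the supplier directs and dry with nitrogen.
5. Inspect for residue, missing pads and oxide between electrodes. Profile several pads to confirm their height and look for raised edges.
6. If the piece is clean, treat the wafer identically and check electrical isolation between neighbouring electrodes.

Sputtering can coat sidewalls and leave thin fences around pads. If she finds those, she should examine the undercut. If stripping is slow, she should extend the soak and check whether the wafer became hot during deposition. Both are routine checks, and nothing in her account calls for a move to very thick resist.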